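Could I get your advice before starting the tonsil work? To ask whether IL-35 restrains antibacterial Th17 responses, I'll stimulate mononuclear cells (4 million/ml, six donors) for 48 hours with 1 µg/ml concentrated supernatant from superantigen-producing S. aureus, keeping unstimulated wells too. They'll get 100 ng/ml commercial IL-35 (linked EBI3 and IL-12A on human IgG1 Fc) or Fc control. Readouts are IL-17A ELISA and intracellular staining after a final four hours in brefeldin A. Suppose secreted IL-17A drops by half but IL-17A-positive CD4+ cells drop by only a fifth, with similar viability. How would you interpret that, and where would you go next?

Your two readouts need not fall in proportion. The ELISA sums secretion from all cells over the culture, whereas staining counts the CD4+ cells above a threshold during the last four hours. A cell can make much less IL-17A and still score positive. If four fifths as many producers made half as much cytokine, each would be making roughly 60% of its former output, assuming similar total CD4+ numbers. Earlier suppression or reduced output from other cell types could also contribute.

The linked Fc fusion might differ from native IL-35 in potency or receptor engagement. However, it would have to acquire a new suppressive activity to overturn your reading, and a difference in potency is more likely, given that suppression fits IL-35's known biology. I would avoid equating 100 ng/ml with a physiological dose. Fc receptor binding, or binding to staphylococcal protein A in the supernatant, should be largely shared by your Fc control and is unlikely to explain a halving against it.

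I would read this as recombinant IL-35 restraining the IL-17A response to this superantigen-containing stimulus, probably through lower output per cell plus a modest reduction in producers, without appreciable killing. Next, examine IL-17A intensity within positive cells, absolute counts and CD4-negative producers, then run a dose response and time course. Sorted memory CD4+ cells stimulated through CD3 and CD28 would show whether the action is direct, while neutralising IL-35 in tonsil cultures would address whether the endogenous cytokine does the same job.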